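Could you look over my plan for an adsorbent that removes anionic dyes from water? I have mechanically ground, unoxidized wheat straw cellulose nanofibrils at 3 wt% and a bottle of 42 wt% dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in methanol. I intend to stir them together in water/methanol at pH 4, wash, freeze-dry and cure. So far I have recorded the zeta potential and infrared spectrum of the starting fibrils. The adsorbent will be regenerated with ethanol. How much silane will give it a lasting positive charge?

Change the pH before you think about the amount. At pH 4, even a large excess can leave essentially nothing on fibrils that are washed before curing. That pH keeps silanols from condensing quickly, so the silane probably remains soluble and leaves with the washings. A day near pH 8 gives a charge that survives ethanol washing.

For each gram of dry cellulose, proceed as follows.

1. Stir 33 g of your suspension with 133 mL of methanol for 30 minutes.
2. In another vessel, add 83 mL of silane solution to 333 mL of water. Bring it to pH 8 with dilute sodium hydroxide and stir for two hours at room temperature.
3. Combine the two, check that the pH is still 8, and stir unheated for 24 hours.
4. Centrifuge, wash well with water, and freeze-dry.
5. Cure for one to three hours at 110–150 °C. The best conditions are unknown, so begin at the gentle end.

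Wash a portion with ethanol and compare it with your starting fibrils. The zeta potential should have changed from negative to positive, and alkyl bands should appear near 2850 and 1467 cm⁻¹.

This recipe supplies about 60 mmol of silane per gram. Smaller amounts are untested, so run them beside the full dose at pH 8 and keep the lowest that leaves enough charge.

Expect poor redispersion and some particles around 10 µm, presumably self-condensed silane. Look for them by electron microscopy, since clumping could reduce the surface available to your dyes. Neither charge nor infrared bands will tell you whether the silane is grafted or simply deposited.

The evidence covers only this silane and one fibril type, so try a small batch of your straw material first, and measure its charge again after repeated regeneration.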